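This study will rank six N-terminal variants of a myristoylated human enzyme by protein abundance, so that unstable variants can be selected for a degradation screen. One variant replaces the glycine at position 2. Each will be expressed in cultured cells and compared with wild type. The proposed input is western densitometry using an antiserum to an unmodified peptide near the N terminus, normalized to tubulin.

Abundance will be measured through a C-terminal YFP tag, because the proposed input could distort the whole ranking. For short malarial calpain fusions, an N-terminal peptide serum detects the unacylated protein and misses the intact form bearing Gly2-dependent lipids. This enzyme and serum will be treated as susceptible, although the effect is not established for them. An undercounted wild-type reference would make any acylation-defective variant look more abundant, potentially concealing its instability.

Every blot will include tagged wild type and a nonmyristoylatable G2A control. Membranes will be probed with anti-GFP, stripped and reprobed with the antiserum, with exposures kept in the linear range.

The primary outcome will be full-length tag signal divided by tubulin, expressed relative to wild type. The secondary outcome will be antiserum signal divided by tag signal. A wild-type ratio clearly below that of G2A will be reported as underdetection, and a missing antiserum band will not be scored as degradation.

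Variants will enter the degradation screen when their tag-based abundance is consistently below wild type across independent transfections.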